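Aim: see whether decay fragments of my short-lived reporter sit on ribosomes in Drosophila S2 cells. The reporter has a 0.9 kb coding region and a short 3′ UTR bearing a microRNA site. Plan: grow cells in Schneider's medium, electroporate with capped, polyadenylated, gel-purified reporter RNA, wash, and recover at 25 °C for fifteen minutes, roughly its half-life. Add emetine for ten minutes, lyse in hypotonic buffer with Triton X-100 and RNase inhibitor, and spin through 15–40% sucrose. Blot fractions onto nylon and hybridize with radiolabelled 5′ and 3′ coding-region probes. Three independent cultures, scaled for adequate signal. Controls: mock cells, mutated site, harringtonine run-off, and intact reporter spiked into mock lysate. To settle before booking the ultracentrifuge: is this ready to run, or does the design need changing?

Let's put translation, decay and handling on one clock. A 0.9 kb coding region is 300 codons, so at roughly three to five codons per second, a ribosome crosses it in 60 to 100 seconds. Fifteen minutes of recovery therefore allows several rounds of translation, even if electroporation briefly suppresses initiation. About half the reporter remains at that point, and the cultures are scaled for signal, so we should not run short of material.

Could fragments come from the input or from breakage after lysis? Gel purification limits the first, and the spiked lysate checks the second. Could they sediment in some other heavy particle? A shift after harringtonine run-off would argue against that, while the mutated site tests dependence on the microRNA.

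Does anything on this clock add new full-length reporter? With a transcribed gene, fresh messages keep arriving and can swamp the scarce fragments on a blot. Here we electroporate RNA once and wash, so the supply ends at time zero. Emetine then freezes ribosomes on a cohort already one half-life into decay, and a transcription inhibitor would have no reporter synthesis to stop.

Shortened species in polysome fractions that shift with harringtonine and dwindle with the mutated site would support microRNA-dependent fragments sitting on ribosomes. Detection by the 3′ probe alone would point to decay from the 5′ end. Their abundance would not give steady-state levels or decay rates, since we sample one pulse after ten minutes of arrest, and a blank result would not exclude very fleeting intermediates.

The aim is only to see whether fragments sit on ribosomes, so we should book the ultracentrifuge and run the three cultures as planned.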